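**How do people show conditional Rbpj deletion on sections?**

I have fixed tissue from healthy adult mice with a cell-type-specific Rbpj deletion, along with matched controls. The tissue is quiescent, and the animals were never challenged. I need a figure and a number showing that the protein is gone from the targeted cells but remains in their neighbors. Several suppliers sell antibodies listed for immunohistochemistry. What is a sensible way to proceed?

**Best answer**

Those antibodies are not interchangeable. In sections, T6709 follows Notch activity and can leave resting cells unstained even though they contain RBPJ. You cannot demonstrate loss against an empty control, and amplification is not a dependable rescue. Pick a total-RBPJ reagent, for example D10A4 from Cell Signaling, also sold as anti-RBPSUH.

1. Heat-retrieve paraffin sections at pH 9, or test fixed cryosections with and without retrieval.
2. Block with 5% BSA, then leave D10A4 on overnight at 4°C, initially at 1:300. Include a cell marker raised in a host other than rabbit.
3. Add secondaries for an hour at room temperature and counterstain the nuclei.
4. Within the targeted cell type, divide the knockout's positive fraction by the control's. Subtract that ratio from one to estimate loss.

This advice comes mainly from mouse heart, and experience elsewhere is mixed. T6709 may also serve where Notch is active. Before counting, verify in your own tissue that control nuclei and the knockout's untargeted neighbors both stain.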